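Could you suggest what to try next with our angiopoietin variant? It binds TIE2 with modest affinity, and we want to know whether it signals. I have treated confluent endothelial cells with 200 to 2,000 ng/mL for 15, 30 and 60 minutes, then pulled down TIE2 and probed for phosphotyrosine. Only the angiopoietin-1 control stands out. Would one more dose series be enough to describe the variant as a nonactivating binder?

I would put that effort into microscopy. Your variant may phosphorylate just a few junctional clusters, which a pull-down pools with the rest of the cell's TIE2. Further doses and time points may suffer the same dilution.

Take your cells to confluence on coverslips and repeat the titration for one hour. Keep vehicle and angiopoietin-1, and add angiopoietin-2 to see what recruitment with little activation looks like. Fix and label total TIE2, phospho-Tyr992 TIE2 and nuclei, then acquire everything with the same nonsaturating settings.

Have a blinded labmate mark several hundred randomly selected contacts per treatment without seeing the phospho images. For each contact, calculate (phospho − background) / (total − background). This ratio matters most, since it distinguishes activating receptor from merely gathering it.

Compare experiment averages from at least three independent runs. A reproducible rise over vehicle means weak, junction-localized agonism. "Nonactivating" requires negative images and successful controls, and applies only to your conditions. Experience with this assay is limited and no standard threshold exists, so gauge sensitivity from your vehicle scatter and check specificity with soluble TIE2.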